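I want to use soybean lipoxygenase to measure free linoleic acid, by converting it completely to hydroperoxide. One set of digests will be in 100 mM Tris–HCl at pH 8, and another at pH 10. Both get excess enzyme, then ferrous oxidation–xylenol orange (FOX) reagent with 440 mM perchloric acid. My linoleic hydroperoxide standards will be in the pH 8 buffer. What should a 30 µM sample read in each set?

Best answer: Complete conversion guarantees equal product, but you are also assuming that a scale established in one mixture holds in another. Where the mixture influences the readout, that assumption puts a proportional error into every unmatched sample, and the error repeats too faithfully to look like a fault.

Your pH 8 set matches the standards and should read about 30 µM. The pH 10 set will probably read high, possibly near 60 µM, so those digests would seem richer in fatty acid. That estimate comes from cumene hydroperoxide, which yields about twice the colour in Tris at pH 10 as at pH 8. The explanation is unknown, and the factor for your product has to be measured.

The practical point is that FOX needs its own calibration for every buffer and pH, however acidic the final well. Make a second linoleic hydroperoxide series, with a blank, in the very buffer used for the pH 10 digests. Assay 30 µL with 150 µL of reagent, reading at 570 nm after 15 minutes. Subtract each digest's no-enzyme control and use the slope from its own set. A known 30 µM sample should then come back as 30 µM in both.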